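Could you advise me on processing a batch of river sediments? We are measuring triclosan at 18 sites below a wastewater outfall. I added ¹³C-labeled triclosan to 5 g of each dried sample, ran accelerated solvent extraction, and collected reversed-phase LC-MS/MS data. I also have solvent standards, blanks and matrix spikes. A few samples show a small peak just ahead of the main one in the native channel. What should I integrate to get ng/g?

Extra peaks arise when sediment constituents share a transition or when the analyte transforms. The latter happens with 6'-OH-BDE 100, especially during accelerated solvent extraction: both native and labeled forms yield an earlier-eluting product, so parent and product areas must be summed in each channel.

Your analyte is triclosan, and your early peak has no labeled partner, so leave it out. Integrate the confirmed native peak that coelutes with the label, divide by the labeled area, and convert through your calibration. Multiply that amount ratio by nanograms of label added and divide by 5 g.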